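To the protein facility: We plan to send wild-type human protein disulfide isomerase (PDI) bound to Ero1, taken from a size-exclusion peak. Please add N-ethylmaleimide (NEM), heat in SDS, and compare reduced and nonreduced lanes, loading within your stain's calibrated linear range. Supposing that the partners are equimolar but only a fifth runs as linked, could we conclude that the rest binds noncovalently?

Reply: Stain saturation would be most people's concern, but your calibrated loading covers that.

We would ask instead whether the molecule can change on its way to being measured, since its products then get mistaken for starting material. Chemists meet this when a trifluoromethyl compound occasionally turns into an acid during slow crystallisation, leaving crystals of something else.

Your free monomers could be such products. PDI has a resolving cysteine beside the linking one, which apparently lies buried beyond NEM's reach and cuts the bond as the protein unfolds. Even a mostly linked complex could give your result, unchanged by more NEM or longer treatment.

You could conclude only that at least a fifth is linked. Please also send complex made with PDI Cys400 changed to alanine. We'll give both 20 mM NEM for 10 minutes and check that their linked bands migrate together. Much greater linkage in the mutant would implicate that cysteine, though without giving exact wild-type occupancy. Report your lower bound alongside the mutant value and the molar ratio.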